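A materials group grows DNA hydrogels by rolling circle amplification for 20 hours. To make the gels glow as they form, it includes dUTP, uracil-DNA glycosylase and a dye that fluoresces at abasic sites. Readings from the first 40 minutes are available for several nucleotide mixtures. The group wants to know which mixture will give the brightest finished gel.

Let f = dUTP/(dUTP + dTTP), and let C be the amount of both consumed. Possible sites number about fC, and signal equals labeled sites times brightness per label. Initially C is small, so large f wins. As C grows, dye can become limiting, favoring well-spaced labels that quench less. Early rankings can therefore invert.

This model is unproven, but expect high fractions to lead for roughly 100 minutes and those below 2% to finish brighter. Hence run 0, 0.5, 1, 2, 10 and 100% at constant total, subtract the zero, and choose at 20 hours.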